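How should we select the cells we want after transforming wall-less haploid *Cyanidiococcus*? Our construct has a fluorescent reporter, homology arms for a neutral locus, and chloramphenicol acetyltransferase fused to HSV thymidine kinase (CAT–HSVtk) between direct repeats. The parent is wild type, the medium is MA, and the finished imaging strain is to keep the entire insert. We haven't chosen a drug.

Best answer: This resembles a job in which drug choice is treacherous. When selection depends on a marker making a compound lethal, success in one genus doesn't guarantee it in another, and surviving carriers can overwhelm the cells you want. With this very fusion in *Cyanidiococcus*, the customary ganciclovir inhibits growth only slightly, for reasons unknown, so people removing the cassette use 5-fluoro-2′-deoxyuridine.

That difficulty arises only when you need to kill carriers. You are keeping the whole insert, so carriers are the cells you want, and nothing depends on the kinase activating a drug.

Use ordinary chloramphenicol selection, which relies on the CAT half. Let the cells recover, apply your standard concentration alongside an untransformed control, and isolate resistant clones. Confirm integration by PCR and go on to imaging.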